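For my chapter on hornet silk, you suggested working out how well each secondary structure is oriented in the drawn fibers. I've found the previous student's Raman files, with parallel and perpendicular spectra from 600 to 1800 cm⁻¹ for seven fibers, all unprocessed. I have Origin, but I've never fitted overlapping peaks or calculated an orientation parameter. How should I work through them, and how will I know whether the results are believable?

Fit the amide I band in each pair of spectra, then compare each component's area between polarizations. First check the student's notes for the fiber direction, analyzer setting, power and exposure. Overlay the pairs, remove cosmic spikes and correct for exposure or power differences. Don't normalize each spectrum to amide I, which would erase the effect you want.

Start with your cleanest pair. In Origin's Peak Analyzer (peak fitting there needs OriginPro), subtract a straight baseline from about 1580 to 1730 cm⁻¹. Try Gaussian peaks near 1655 for helix, 1668 for beta sheet and 1685 for turns and disorder, plus side chain peaks near 1605 and 1615 if visible. Hold centers within about 4 cm⁻¹ and amide widths to roughly 10 to 35 cm⁻¹. Then use Global Fit in Nonlinear Curve Fit to share centers and widths between the two spectra, letting only areas differ. Alternatively, fit their sum and fix those values for each. Use the same recipe for all seven fibers.

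For each component, calculate R as parallel area divided by perpendicular area, and report the mean and standard deviation across fibers. One means no net preference in that band. Alpha helices along the fiber give R above one, while beta strands and 3₁ helices along it give R below one, because their carbonyls point sideways. You can also report (R − 1)/(R + 2) as an apparent orientation index, but true Raman order parameters need crossed polarization spectra too.

Hornet silk's helices should be mostly alpha, but any aligned 3₁ helices would share their amide I peak and could cancel its anisotropy. So if the helix R is near one, also fit the helical bands near 1266, 1416 and 1241 cm⁻¹ where visible, and report "consistent with random" only if they are near one too. Clear polarization at 1266 and 1416 points to oriented helices, whereas 1241 alone could be beta sheet.

Believe the results if the residuals look like noise, the fibers broadly agree, and R changes little with different starting values and baselines. The raw overlays should show the same trend. If helix and sheet areas trade places between fits, report the whole band ratio instead.

Finally, find out whether the student rotated the fiber or the polarization. Rotating the optics can bias every ratio, so you would need an isotropic sample measured the same way to correct it. Without that, present the values as relative comparisons.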